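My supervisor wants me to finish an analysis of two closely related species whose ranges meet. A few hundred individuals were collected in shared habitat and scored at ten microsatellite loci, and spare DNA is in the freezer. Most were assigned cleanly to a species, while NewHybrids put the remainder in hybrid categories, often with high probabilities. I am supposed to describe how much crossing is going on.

My first impulse is to tabulate the categories, but that assumes there are hybrids to categorize. Microsatellites can mutate to the same length independently in each species. With ten loci, such matches could get roughly 10% of pure individuals flagged, enough to draw a whole hybrid zone. High probabilities offer no protection, because the misleading signal is in the genotypes.

I need pure references for both species first, from beside the zone and well away from it.

Then comes the test that matters most. From those references I will simulate parentals, F1s, F2s and backcrosses and process them exactly as the real data were processed. My false positive rate f is the number of parentals called hybrid divided by the number simulated. I will compare the real count with N × f for my N individuals, allowing for uncertainty in f and for sampling variation. If they are compatible, I have not shown crossing. I cannot just borrow the 10%, since its basis is narrow and a stricter cutoff may do better.

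After that I will run Structure with K = 2 and match the calls individual by individual. Anything flagged by NewHybrids alone is unresolved, as Structure can overlook real hybrids. I will also rerun with and without references and on subsets, distrusting any call that moves.

The frozen DNA lets me type suspects and references at thousands of SNPs. Recent hybrids should show mixed ancestry and sit between the species on the principal component that separates them.

To distinguish current from old exchange, I will compute D = (ABBA − BABA)/(ABBA + BABA), ordering the populations as distant A, contact A, contact B and outgroup, with a block jackknife for significance. Ongoing local flow predicts positive D. Similar sharing inside and outside the zone suggests older exchange or none. A mitochondrial mismatch would not settle this.

Until confirmation, I will call these individuals putative hybrids and leave fertility alone. If the SNPs show no admixture in shared habitat, my report will support strong isolation.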